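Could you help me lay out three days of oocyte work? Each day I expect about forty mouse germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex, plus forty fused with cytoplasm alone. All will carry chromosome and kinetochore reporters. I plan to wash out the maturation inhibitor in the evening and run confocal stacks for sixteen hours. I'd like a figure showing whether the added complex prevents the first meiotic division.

Keep half of your cells off the confocal. With this host stage and donor complex, most oocytes fail to enter anaphase during time-lapse imaging, yet they show no such block when cultured unfilmed. Expect trouble in the filmed shams too. They would correct for imaging only if it hurt both groups to the same extent, which you cannot assume.

Each evening, randomly assign twenty transfers and twenty shams to the microscope, and put the other twenty of each in the incubator. Use the same reporter injections, medium and washout time throughout, and don't take the incubator dishes out for occasional stacks.

At sixteen hours, score first polar bodies in all four sets. Then prepare chromosome spreads to confirm that extrusion came with segregation. Three days will give you sixty cells per condition, but plot each day separately so that consistency is visible.

Make unfilmed transfers versus unfilmed shams the main panel, and base your statement about the complex on it. Put the movies in a second panel, with any arrest there labeled as occurring under live imaging.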